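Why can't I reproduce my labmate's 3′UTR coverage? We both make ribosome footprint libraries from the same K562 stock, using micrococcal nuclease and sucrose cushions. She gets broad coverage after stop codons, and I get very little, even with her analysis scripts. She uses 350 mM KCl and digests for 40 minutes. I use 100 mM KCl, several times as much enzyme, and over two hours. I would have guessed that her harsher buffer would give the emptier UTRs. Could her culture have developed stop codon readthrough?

**Best answer:** Your protocols could easily explain this without any change in the cells. You are thinking of her KCl as a wash, but it is also the buffer in which the nuclease works. The 3′UTR fragments can take that much salt. What they tolerate poorly, compared with coding footprints, is digestion. Her high salt and short incubation both favor keeping them, while your low salt and long, heavy treatment both favor losing them. Slower enzyme action in salt is the likely link, but it is not proven.

You can settle it with one shared lysate, which also removes any detergent difference. That matters because Triton X-100 can give more 3′UTR signal than NP-40 with deoxycholate.

1. Bring half to 100 mM KCl and half to 350 mM, with magnesium and calcium at 5 mM each.
2. Give aliquots of each half her digestion, your digestion and something in between.
3. Run sucrose gradients, and record footprint lengths and the percentage of reads from 18S rRNA, so you know how digested each sample really is.
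4. Isolate all the ribosomes the same way, use the same broad size selection, and calculate (3′UTR reads)/(all mRNA reads).

I would expect the highest value from mild digestion at 350 mM and the lowest from heavy digestion at 100 mM. If equally digested samples agree regardless of salt, enzyme activity probably accounts for the buffer effect. Do run the test, because this pattern comes chiefly from one lab and others have seen mixed results.

For readthrough, look at the next in-frame stop in her data. Readthrough density should drop there. Shorter-than-usual fragments that dwindle gradually and carry on beyond it point elsewhere.

Afterward, agree on one protocol. Hers suits studying these fragments, yours suits suppressing them, and neither shows that the 3′UTRs are translated.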